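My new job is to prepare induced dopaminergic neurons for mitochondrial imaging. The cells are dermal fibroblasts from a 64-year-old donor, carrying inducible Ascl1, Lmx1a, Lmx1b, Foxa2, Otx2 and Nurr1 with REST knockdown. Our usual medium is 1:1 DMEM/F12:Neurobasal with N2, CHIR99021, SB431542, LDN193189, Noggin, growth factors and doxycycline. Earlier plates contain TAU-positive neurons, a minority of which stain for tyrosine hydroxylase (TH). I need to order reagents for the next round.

Before I reorder the additives, is there any reason to drop them? They become a problem when the starting cells are human glial progenitors. In those cells CHIR99021 lowers TH efficiency, and I would use B27/Neurobasal with just growth factors and doxycycline.

Mine are adult fibroblasts, so that concern does not apply. They depend on the chemical help. Removing the cocktail would cost me much of the neuronal yield, and removing CHIR99021 alone would reduce TH efficiency. Our N2 base, with the cocktail and no valproate, is already a suitable choice, and a TH-positive minority is what I should expect from it.

I will order the same reagents and run the conversion as usual, keeping doxycycline on throughout. On day 14, I will count TH-positive cells per well and as a share of TAU-positive neurons, then use those counts to plan the imaging dishes. I will also stain for DDC to support their identity. I won't claim that they release dopamine, because converted fibroblasts can express TH without detectable release.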